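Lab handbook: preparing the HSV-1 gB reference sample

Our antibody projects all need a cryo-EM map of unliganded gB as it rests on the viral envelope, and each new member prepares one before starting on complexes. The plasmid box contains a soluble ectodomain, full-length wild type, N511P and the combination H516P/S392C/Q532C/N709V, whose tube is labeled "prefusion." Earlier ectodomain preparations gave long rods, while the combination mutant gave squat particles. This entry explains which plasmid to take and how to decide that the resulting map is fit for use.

1. **Take full-length wild type, and leave both proline plasmids in the box.** Prolines are meant to block the straight central helix of postfusion gB, but closed prefusion gB needs that helix straight too. They trap the primed state, in which the helices splay and kink near residue 511. The combination mutant is primed despite its label and squat shape.

2. **Confirm that the insert covers residues 31–904, after a signal peptide and an N-terminal affinity tag.** The membrane-proximal region secures the fusion loops, and the tethering helix at about 90–105 ties adjacent protomers together. Removing these restraints invites collapse.

3. **Express in human suspension cells and solubilize in DDM/CHS at pH 8.** This is gentle enough to leave about 80% of particles closed, which is ample for a reference map.

4. **Split the squat particles by three-dimensional classification, and record every state's share.** Outline alone cannot distinguish closed from primed. Keep classes with a sealed top and a tight bundle of straight helices. Set aside those with a cracked top, bent helix tips and poorly ordered tethers. Note any aggregation, since it can hide postfusion trimers from your count.

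5. **Make proline-free S392C/A527C only if your project needs uniform particles.** These positions are adjacent when gB is closed and separate on priming, so the disulfide holds it shut. Never swap in Q532C, which lies along the loop's direction of travel during opening. Use wild type for detail near 392, where the bond distorts the loop.

6. **Overlay any mutant map on wild type, preferably a virion-derived reference.** A "prefusion-specific" antibody cannot replace this check, because it may recognize closed and primed gB alike.

The evidence for these proportions is narrow and comes from detergent-solubilized protein, so rely on your own counts for each batch. Passing these checks establishes conformation, but does not show that a sample is the better immunogen.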